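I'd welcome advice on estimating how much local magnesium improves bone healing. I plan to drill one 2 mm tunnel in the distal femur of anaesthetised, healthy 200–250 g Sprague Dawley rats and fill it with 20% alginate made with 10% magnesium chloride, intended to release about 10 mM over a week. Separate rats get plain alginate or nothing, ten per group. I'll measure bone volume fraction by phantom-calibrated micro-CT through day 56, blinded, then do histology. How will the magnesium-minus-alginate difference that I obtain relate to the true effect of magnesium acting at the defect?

Let's start with what the subtraction removes. Both groups get the same injury and the same polymer, so we cancel spontaneous healing and the general effect of filling the tunnel. Because the controls are separate rats, released magnesium cannot reach their defects, and the empty group tells us whether alginate itself helps or hinders.

Could magnesium act through the whole body instead? If we assume a tunnel roughly 4 mm long, we have about 13 µl of filling, containing roughly 0.15 to 0.3 mg of magnesium, depending on the salt's hydration. A rat eats tens of milligrams daily, and healthy kidneys clear any excess, so a meaningful systemic contribution is very unlikely.

Next we ask whether the implant could be counted as bone. It would have to cross a mineralised-tissue threshold, and hydrated alginate with a dissolved, diffusing salt should fall well below that. Alginate can sometimes calcify, but we would need substantial, unequal deposits to distort the comparison, and histology would show them.

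We should also consider the salt loading. The filling starts out hypertonic, and release will probably be fastest early, so we shouldn't treat 10 mM as a measured, steady tissue concentration. The salt could briefly irritate the tunnel wall or alter the alginate's consistency. With such a small depot in vascular bone, that excess should dissipate quickly, and it would need to cause lasting injury or a substantial change in carrier clearance to dominate weeks of repair.

So we should expect the magnesium-minus-alginate difference to be a reasonable estimate of the local effect, without a large built-in bias in either direction. It applies to this dose and carrier at each time measured. If the gap narrows by day 56 as healthy controls catch up, we would read that as magnesium accelerating healing.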